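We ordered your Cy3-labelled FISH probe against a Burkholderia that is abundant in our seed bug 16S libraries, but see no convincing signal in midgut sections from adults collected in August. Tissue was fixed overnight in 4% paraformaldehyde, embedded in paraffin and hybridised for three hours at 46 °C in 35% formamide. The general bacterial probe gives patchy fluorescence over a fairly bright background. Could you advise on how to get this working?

The patchy general probe and bright background point first to the sections, so get that control working before judging the Burkholderia probe. The likeliest problem is gut autofluorescence, worsened by overnight fixation, together with poor probe access. Run adjacent sections with no probe, a nonsense probe, the general probe and the specific probe. Brightness without probe means autofluorescence, while extra signal with the nonsense probe means nonspecific binding.

For existing blocks, dewax 5 µm sections in three 10-minute changes of fresh xylene, rehydrate, and try 1 mg/mL lysozyme for 10–15 minutes at 37 °C. Hybridise overnight with about 5 ng/µL probe in a sealed humid chamber, since drying causes background. Wash for 15 minutes at 48 °C, using about 80 mM NaCl for 35% formamide. For new material, fix dissected guts for only three to four hours, or use Carnoy's followed by 6% hydrogen peroxide in ethanol for several days to reduce autofluorescence.

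Next, make sure you are cutting the right region. In many seed bugs, Burkholderia is concentrated in the posterior midgut crypts, which sections easily miss. DAPI should show densely packed bacteria there. Because it is usually acquired from the environment, also check by PCR that the August adults carry it, if your libraries came from other insects.

If the general probe then works but ours does not, check the probe against your symbiont's 16S sequence. Many of these symbionts are now classed as Caballeronia, and Burkholderia probes do not all cover them. With a full match, try 10–40% formamide in steps of ten with matched washes, as 35% may be too stringent.

The quickest independent test is a fixed smear of fresh crypts or a matching culture. If that works but sections stay bright, move to whole-mount crypts or a Cy5 label. If only the general probe lights up the smear despite a sequence match, send us the lot number and images so we can investigate.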